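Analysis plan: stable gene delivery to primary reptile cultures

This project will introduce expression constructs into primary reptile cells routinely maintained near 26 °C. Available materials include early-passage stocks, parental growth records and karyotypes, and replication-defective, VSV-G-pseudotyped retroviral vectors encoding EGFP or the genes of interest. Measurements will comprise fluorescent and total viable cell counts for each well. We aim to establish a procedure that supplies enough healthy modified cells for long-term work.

Infection temperature will be the primary factor. Keeping cells at their growth temperature throughout avoids heat stress but sacrifices delivery, possibly because the vector's enzymes need mammalian temperatures. We expect temporary warming to 37 °C to work best. Because supporting evidence is narrow, an EGFP pilot will test this in our cells, at biosafety level 2.

1. We will grow cells at 26 °C to about 40% confluence in six-well plates and assign replicate wells to infection at 26, 30 or 37 °C.
2. Each well will receive 2 mL of equal parts filtered supernatant and complete medium, with polybrene at one fixed concentration within 4–8 µg/mL. Vector batch and dose will be identical throughout.
3. Each temperature will include vector-free wells with and without polybrene, to distinguish heat injury from reagent toxicity.
4. After 16 hours in humidified 5% CO₂, we will replace the inoculum with 2 mL of fresh medium and return every plate to 26 °C for all further culture.
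5. We will score wells at about three days and again at five to seven days, allowing for slow division. Efficiency, p, will be viable fluorescent cells divided by all viable cells, reported with its spread across wells.
6. We will select the condition with the greatest number of viable fluorescent cells that resume dividing. If warming causes damage, we will shorten it or adopt 30 °C. If delivery is weak, we will verify the infection temperature before concentrating vector or increasing polybrene.
7. For k separate vectors, we will estimate the fraction receiving all of them as pᵏ, assuming independence, and scale cell numbers accordingly. With three vectors, halving p reduces the yield eightfold.
8. After delivering the genes of interest under the selected condition, we will confirm each product by protein or activity assay and compare morphology and karyotype with the parental culture.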